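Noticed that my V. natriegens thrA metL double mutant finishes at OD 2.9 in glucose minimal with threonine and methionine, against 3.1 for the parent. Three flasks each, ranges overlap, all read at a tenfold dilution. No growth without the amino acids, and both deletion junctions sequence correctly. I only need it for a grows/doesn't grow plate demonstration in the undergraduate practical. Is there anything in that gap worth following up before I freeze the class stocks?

No, go ahead and freeze them. A gap of about 6% with three flasks each and overlapping ranges is within ordinary variation, and amounts to readings of 0.29 and 0.31 in the cuvette. Even a real difference that size wouldn't show on a plate. The correct junctions and the dependence on supplements are the evidence you need.

Freeze the mutant and parent from fresh cultures of single colonies, in about 20% glycerol at minus 80 °C, and keep a master stock separate from the class aliquots. Streak them a day or two before the practical and hold the plates at room temperature, since V. natriegens loses viability in the fridge.

For the class, put both strains side by side on minimal agar with and without threonine and methionine. Have the students streak lightly from a suspension in about 2% NaCl, because a heavy smear from rich medium carries over enough nutrients to give a misleading haze. One trial from a frozen aliquot on the class batch of plates will tell you the best time to read them.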